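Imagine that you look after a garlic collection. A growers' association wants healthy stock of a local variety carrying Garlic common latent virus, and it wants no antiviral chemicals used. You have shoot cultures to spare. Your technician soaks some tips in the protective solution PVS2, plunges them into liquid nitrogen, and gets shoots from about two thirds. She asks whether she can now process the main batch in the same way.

The detail to notice is that this is a carlavirus, like Potato virus S, and it is not confined to the phloem. Ordinary exposures can remove phloem-limited viruses. Here, that handsome recovery probably means infected cells near the meristem are surviving too.

So tell her to keep extending the soak until only three to five frozen tips in a hundred make shoots. She should begin with 120, 135 and 150 minutes at 22°C, since regrowth can collapse within a quarter of an hour. She must count organized shoots, because many tips stay alive without ever making one.

Why not shorten the soak and let ice do the killing? That lowers regrowth but tends to leave the virus, as does moderate overexposure. Nor does a long soak suffice without freezing. The stresses may act together, although that is unproven.

She will need several hundred tips, RT-qPCR on every regenerant at three months, and a second test of the negatives after three greenhouse months. Those tests matter, because the support for this approach is slight and comes from potato. Garlic may need different timing.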